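This entry is for finding and imaging olfactory ensheathing cells (OECs) in the olfactory nerve of Xenopus laevis larvae. Sox10 is a usual OEC marker, but at stages 48–52 the reporter line Xla.Tg(sox10:GFP)Jpsj labels only a few round cells, mostly near the nerve surface. Labeling can stay sparse even with anti-GFP enhancement. Vimentin staining instead shows about 300 fusiform, bipolar cells per nerve, which surround axon bundles at all depths. Relying on this reporter alone misses the sheath.

The wrapping cells are probably OECs, given their shape, position and abundance, though some may be fibroblasts. The identity of the round cells is unknown. The reporter may mark only immature precursors, or the transgene may be silent or too weak to detect in wrapping cells that do express Sox10.

Stain for vimentin to find the wrapping cells. One way is to fix in 4% formaldehyde for one hour at room temperature and cut 300 µm horizontal slices. Permeabilize with 0.2% Triton X-100 and block in 2% normal goat serum for one hour. Incubate in mouse anti-vimentin (14h7, 1:250) for two nights at 4°C, then in secondary antibody (1:250) overnight. Exclude the olfactory bulb from counts, as vimentin also labels its radial glia.

One way to label the axons is to electroporate 10 kDa fluorescent dextran into the nasal cavities three days before fixation, using six 15 V, 25 ms pulses of alternating polarity at 2 Hz. Reslice image stacks into cross-sections to see whether stained processes surround the axons.

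This pattern holds for this line and antibody in fixed nerves at stages 48–52, both intact and transected. Results differ between labs, however, so check it as part of your first staining run. Co-stain three or four dextran-labeled nerves for vimentin and GFP, using a non-mouse anti-GFP and a known GFP-positive control tissue. The reporter is a sound choice if most wrapping cells carry GFP, but if they lack it, test endogenous Sox10 before calling them Sox10-negative.

For other lines, stages or species, include a vimentin stain anyway, and run the same check before committing to a large experiment. By default, find and count putative OECs with vimentin, and rely on sox10-GFP only where your own co-stain shows that it labels the wrapping cells.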